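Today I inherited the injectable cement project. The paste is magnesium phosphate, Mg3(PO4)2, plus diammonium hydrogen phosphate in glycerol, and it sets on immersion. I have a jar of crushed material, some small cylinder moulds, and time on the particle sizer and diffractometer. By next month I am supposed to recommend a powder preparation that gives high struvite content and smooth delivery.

My instinct is to grind hard, but where does the water come from? It must seep inward, and fines probably choke that route even in my little cylinders. Struvite needs six waters to dittmarite's one, so I could lose nearly all of it without reacting any more powder.

I'll stay around 13 µm, then. If the plunger resists, I'll make a quarter of the Mg3(PO4)2 3–4 µm for better packing, accepting somewhat less struvite. An entirely fine paste could resist even more.

The water explanation is unproven, so I'll quantify both hydrates on days three and seven before recommending anything.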